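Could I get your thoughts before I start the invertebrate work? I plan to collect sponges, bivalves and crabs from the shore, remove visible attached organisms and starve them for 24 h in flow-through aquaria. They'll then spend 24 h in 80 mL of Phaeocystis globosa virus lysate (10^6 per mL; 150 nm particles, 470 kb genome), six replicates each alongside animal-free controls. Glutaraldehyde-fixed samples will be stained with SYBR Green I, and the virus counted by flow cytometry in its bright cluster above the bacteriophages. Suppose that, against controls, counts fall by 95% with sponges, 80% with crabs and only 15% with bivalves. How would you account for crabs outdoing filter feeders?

The obvious reading is that crabs really do take more of this virus out of the water, and that being a filter feeder helps little at 150 nm. Bivalve gills retain particles of a few micrometres well, but let most virus-sized ones through. Sponges have much finer collar filters and cells that engulf tiny particles. Crabs, meanwhile, continually pump water over gills, setae and biofilm-covered cuticle, all of which could catch viruses.

Are the amounts believable? Assuming steady exponential loss, an 80% fall in 80 mL over 24 hours means clearing roughly 5 mL per hour, against 10 for sponges and 0.5 for bivalves. Even a small crab probably ventilates hundreds of millilitres an hour, so capturing around one percent per pass would do it.

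What could undo that? I wondered whether material shed by the animals could confuse the counts. But this large-genome virus sits in its own bright cluster above the phages, and stray particles in that gate would raise counts, hiding removal. Ordinary decay and wall losses are covered by your controls. Bivalves might also stay shut for part of the day, which would widen the gap, so note their gaping.

I think the straightforward reading holds. The crabs are removing free virus, most likely by incidental trapping on their gills and body surfaces, while the bivalves pump water through a filter too coarse to retain much of it.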